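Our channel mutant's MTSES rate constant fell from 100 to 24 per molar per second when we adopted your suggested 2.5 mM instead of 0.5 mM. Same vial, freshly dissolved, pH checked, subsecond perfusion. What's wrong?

Probably nothing is wrong with your reagent or technique. Multiplying back gives observed rates of 0.05 per second at 0.5 mM and 0.06 at 2.5 mM. The rate has nearly saturated, so dividing by concentration produces an apparent fall. The suggestion of 2.5 mM assumed a linear dependence that doesn't hold here, and even 100 per molar per second is probably an underestimate.

Most likely, a slow conformational change limits exposure of the cysteine. Alternatively, MTSES binds reversibly before reacting, or the current changes slowly after fast modification.

Go down in concentration, using 25, 50, 100, 200 and 500 µM with three or more recordings each and a buffer-only rundown control. Include your 2.5 mM data and fit observed rate against concentration with a hyperbola. Your two points tentatively predict a ceiling of 0.063 per second, half saturation near 130 µM and an initial slope near 500 per molar per second. Report the fitted slope and ceiling, and allow five minutes or more at the lowest concentration.

To separate the causes, apply 2.5 mM for three seconds and wash. If the current keeps changing, the slow step follows modification, so measure settled responses against cumulative exposure. If it stops, repeat the time course at a different open probability. A shifted ceiling favours gating-limited access.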